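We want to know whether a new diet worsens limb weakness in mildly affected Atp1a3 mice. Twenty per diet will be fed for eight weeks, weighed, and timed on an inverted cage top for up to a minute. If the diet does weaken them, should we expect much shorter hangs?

You are measuring attachment where there are several points of contact. Weaken one and the others can conceal it. A plant immune receptor can still associate with a pathogen protein after its recognition domain is deleted, because the rest of the receptor holds on.

A mouse also has more to hold on with than its forepaws, so a harmful diet could look harmless.

Impaired mice can hang as long as healthy ones, probably through stillness, hooked hind paws and a wrapped tail. Equal times therefore won't exclude substantial weakening, however many you test. Score those behaviours on video, then give three 60-second trials on a 3 mm rod between posts, above padding. Compare the diets on falls, hindquarter lifting and travel, treating a reached post as success.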